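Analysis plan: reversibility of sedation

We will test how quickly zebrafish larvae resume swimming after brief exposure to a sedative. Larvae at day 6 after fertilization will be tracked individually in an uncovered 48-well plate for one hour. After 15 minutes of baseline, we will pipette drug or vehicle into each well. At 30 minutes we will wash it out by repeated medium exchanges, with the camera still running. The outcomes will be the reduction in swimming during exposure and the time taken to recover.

Plate handling was reviewed because it matters in recordings lasting several days. In those, larvae in open wells refilled daily behave less robustly and decline earlier than larvae under adhesive film, possibly in response to the repeated concentration and dilution of salts. This recording lasts one hour, so little water will evaporate and no daily refill will occur. It also depends on reaching every well twice during tracking, which film would prevent. Open wells are appropriate.

The work will proceed as follows.

1. We will assign siblings at random to drug or vehicle, intersperse the groups across the plate, and let them acclimate before the recording begins. All wells will start with the same volume.

2. Vehicle wells will receive the same additions and exchanges as drug wells, using medium at the recording temperature. Each washout will end at the starting volume.

3. We will log the times of addition and washout for every well and align its trace to those times. Frames obscured by the pipette will be treated as missing.

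4. We will exclude larvae that are motionless throughout baseline, injured by pipetting or lost during an exchange, and report the numbers by group.

5. We will calculate distance swum per minute. The sedative effect will be the change from baseline to the last five minutes of exposure, compared between drug and vehicle groups and reported with a confidence interval.

6. Recovery time will be the interval from washout to the first of three consecutive minutes at or above 80 percent of that larva's baseline. Larvae that have not recovered when recording ends will be treated as censored observations. Vehicle traces will show how much the exchanges themselves disturb swimming.

We will run the assay with the plate uncovered for the whole hour, as planned.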